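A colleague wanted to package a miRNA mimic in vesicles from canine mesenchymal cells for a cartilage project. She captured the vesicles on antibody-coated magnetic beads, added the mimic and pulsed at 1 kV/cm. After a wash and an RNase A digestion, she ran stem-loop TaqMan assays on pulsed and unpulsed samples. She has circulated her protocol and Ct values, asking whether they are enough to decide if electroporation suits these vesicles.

They cannot settle the question, because the mimic met unblocked beads. Beads retain double-stranded RNA through washing and digestion, which raises the signal in both samples and can make successful loading look like failure. Extra RNase offers little, and extra washes cost vesicles.

The most valuable revision comes before cargo addition. She should take up the washed beads in half her electroporation buffer, bring poly(A) carrier RNA to 25 µg/mL, and wait 5 minutes at room temperature. She can then top up the buffer and add mimic to 10 ng/µL. Her stem-loop assay tolerates the carrier, so it stays in.

Her single field setting is the other weakness. Once background is down, she should run 3 kV/cm beside 0 and 1, as the stronger field may load more. Pulses should be short and tried first on buffer to check for arcing.

These conditions are not established for canine vesicles. Unpulsed tubes with and without poly(A) will show whether the block works, and a detergent-plus-nuclease control will help distinguish enclosed RNA from aggregates. She should judge loading only between identically blocked samples.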